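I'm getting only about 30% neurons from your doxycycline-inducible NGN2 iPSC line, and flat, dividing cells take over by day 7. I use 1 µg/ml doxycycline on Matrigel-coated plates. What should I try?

Most likely, many of your cells aren't turning on NGN2, because the population is mixed or the cassette is partly silenced. A good induction gives over 90% neurons, and Matrigel and 1 µg/ml dox are normally fine.

The quickest check is to stain for NGN2, or look at its reporter, after 24 to 48 hours of dox, with OCT4 on an uninduced well. Then work through these causes.

- If induction is all or nothing between cells, suspect silencing or cells lacking the cassette. Thaw an early passage and reselect with the appropriate antibiotic. If it stays patchy, pick clones and test each with dox, since constitutive resistance doesn't guarantee induction.
- If it's weak everywhere, make fresh dox, use 2 µg/ml and change the medium daily for the first three days. Keep stocks frozen and dark.
- If colony centers fail, the cells are too clumped or dense. Dissociate with Accutase and plate single cells at roughly 50,000 per cm² directly into dox, with ROCK inhibitor for the first day. Use DMEM/F12 with N2, since mTeSR and E8 oppose differentiation.
- If the starting culture has flat, OCT4-negative patches, it has already differentiated, so clean it up or thaw again.

For the next run, I'd combine an early vial, fresh dox and single-cell plating. On day 3, replate onto poly-ornithine and laminin in Neurobasal with B27, BDNF and NT-3, both growth factors at 10 ng/ml. Check the construct map too. If puromycin resistance is linked to induced NGN2, selecting at about 1 µg/ml from day 1 to 3 should remove most nonresponders.

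If some dividing cells remain, add 1 to 2 µM Ara-C for 24 to 48 hours around day 4 or 5. That clears stragglers but won't fix poor induction, and longer exposure harms neurons. Should an early vial still give 30%, get a different stock or subclone, then bank plenty of whichever induces well.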